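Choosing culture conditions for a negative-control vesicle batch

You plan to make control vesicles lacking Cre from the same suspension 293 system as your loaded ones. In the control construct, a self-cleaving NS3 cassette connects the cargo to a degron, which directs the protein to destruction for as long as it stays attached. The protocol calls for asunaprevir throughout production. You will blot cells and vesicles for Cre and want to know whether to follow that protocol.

Asunaprevir keeps NS3 fusions intact. That is a problem when Cre must be freed from a vesicle anchor, because the cargo stays tethered and warming the isolated vesicles releases no appreciable extra. In your construct, however, the attached partner is a degron. Keeping it on is what removes detectable cargo from both cells and vesicles, and no later release is needed.

Blot both fractions beside a drug-free culture to confirm the loss of Cre, using a vesicle marker to verify loading. Follow the protocol and keep asunaprevir present throughout production.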